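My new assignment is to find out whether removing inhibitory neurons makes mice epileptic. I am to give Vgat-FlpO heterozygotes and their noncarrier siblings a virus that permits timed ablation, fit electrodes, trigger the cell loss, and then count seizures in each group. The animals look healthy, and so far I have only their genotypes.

Would these carriers seize anyway? After injection and implantation, many might, so noncarrier siblings cannot isolate the effect of ablation. The evidence is limited, which means checking our colony. I will randomize identically operated carriers to ablation or control, allow two weeks of recovery, and record continuous video-EEG from at least one week before treatment until four weeks after. For each week, I will subtract the controls' mean change in seizure frequency from the ablated group's. If seizures precede treatment, I can claim only worsening at most.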